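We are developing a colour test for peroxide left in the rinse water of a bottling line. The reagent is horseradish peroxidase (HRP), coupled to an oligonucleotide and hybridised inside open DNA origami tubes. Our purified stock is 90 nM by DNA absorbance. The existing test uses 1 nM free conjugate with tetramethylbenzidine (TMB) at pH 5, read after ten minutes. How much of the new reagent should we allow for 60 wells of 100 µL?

The usual approach is to replace 1 nM conjugate with 1 nM origami, but that treats a DNA measurement as a measure of activity. Absorbance includes empty tubes, and confinement may also slow the enzyme. At pH 5, even tubes with four capture strands can be about fivefold less active per mole with o-phenylenediamine, and weaker still with TMB. Your test could make contaminated water look clean.

The evidence is mixed, however. Well-loaded closed cages can approach ten times free-enzyme turnover with ABTS at pH 7.5, and the reason for the difference is untested. Let your own reagent set the dose.

1. Check that your design has several capture strands, since using only one can cost about two thirds of the rate.
2. Test independent loadings at 0.1, 0.3, 1, 5, 10, 20 and 40 nM, using your TMB buffer and a peroxide level relevant to the rinse water.
3. Alongside them, run 1 nM free conjugate mixed with empty origami that cannot capture it. Match pH, salts and solvent.
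4. Take tubes without capture strands through loading and purification, then assay them. A trace of leftover free HRP can supply most of the colour.
5. Using blank-corrected initial slopes, calculate r = (tube slope / origami concentration) / (free slope / conjugate concentration).
6. Use origami at 1 nM / r, and confirm the colour at ten minutes. Occupancy is already included.
7. Allow concentration in nM × 100 × 60 / 1000 pmol. Add pilots and repeats, then divide by purification recovery to size the scaffold order.

If you must buy materials first, 10–20 nM would mean 60–120 pmol for those wells, but this is only an unmeasured allowance. Extra TMB is unlikely to rescue a weak reagent, because Michaelis constants tend to shift only moderately.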